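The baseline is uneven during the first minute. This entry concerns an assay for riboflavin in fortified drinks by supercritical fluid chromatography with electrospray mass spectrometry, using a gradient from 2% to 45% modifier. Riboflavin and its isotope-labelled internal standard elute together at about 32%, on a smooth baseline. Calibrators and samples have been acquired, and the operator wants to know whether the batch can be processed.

The usual practice is to start low and divide by the internal standard's area, which can fail if the standard elutes in CO2-rich mobile phase. There the spray may pulse despite make-up flow, and the remedy is to start a few points below the level the first analyte needs. In this assay, however, both measured peaks arrive at about 32% modifier, long after that region has passed. The uneven first minute contributes to neither area. Keep the gradient, process the ratios normally, and accept the batch if its routine quality controls pass.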